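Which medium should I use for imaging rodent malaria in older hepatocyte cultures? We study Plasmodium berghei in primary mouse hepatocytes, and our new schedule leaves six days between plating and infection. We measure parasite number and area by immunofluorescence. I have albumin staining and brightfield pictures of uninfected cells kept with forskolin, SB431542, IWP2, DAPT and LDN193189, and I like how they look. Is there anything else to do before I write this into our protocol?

Approving the medium from those pictures could leave you recording stunted parasites as normal. With P. falciparum in human hepatocytes, that cocktail preserves differentiation but supports schizont number and size poorly. Three of its ingredients help when used alone, so even knowing that the components are useful would not validate the blend. The reason is unresolved.

Those effects may not carry over to P. berghei or mouse cells, so let your own parasite decide.

1. Make serum-free Williams' E plus B27 your reference, and match the solvent across all wells.

2. Decide whether number or size matters most to your work.

3. Give each of the five compounds its own wells. Reasonable starting points from falciparum are 0.5 µM IWP2 for size, 10 µM SB431542 for number and 5 µM DAPT for both. Forskolin and LDN193189 have no clear benefit there, and you can try them at your present doses.

4. Run the full cocktail alongside, with the same cell preparation and sporozoite batch.

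5. Begin the day after plating, feed daily, and put each well back into its assigned medium after inoculation. Switching to serum-containing medium can erase a benefit.

6. Image late in development. For berghei, that means around 48 hours, since the falciparum time points of five and seven days would be too late. Score number, HSP70 area and parasite DNA separately, with MSP1 in slightly later wells. Count host nuclei to catch cell loss.

7. Measure roughly 100 parasites per well, and compare medians from at least three independent experiments.

8. If IWP2 helps, check Wnt involvement with the activator CHIR99021 at 3 µM. Smaller parasites at unchanged numbers would support it.

The acceptance rule matters most. A mixture goes into your protocol only if it outperforms both the reference and its best single ingredient on your parasite endpoint. Otherwise, use the best of the simpler media.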